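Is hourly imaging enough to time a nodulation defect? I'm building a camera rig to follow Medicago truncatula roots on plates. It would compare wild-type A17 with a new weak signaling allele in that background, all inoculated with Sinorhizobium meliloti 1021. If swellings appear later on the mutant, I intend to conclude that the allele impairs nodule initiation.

Best answer: Give half the rig to plants inoculated with S. medicae WSM419. Another weak Medicago mutant, nsp2-3, starts nodules days late with 1021 but without visible delay with WSM419, though other defects persist. A17 reaches the same stages with both at days 4, 10 and 18. If your allele acts similarly, extra frames would only measure a strain-specific lag more precisely.

Double your plants and inoculate five-day-old seedlings of both genotypes with each strain separately at an OD600 of 0.1. On days 4 and 10, stage roots by microscope and count nodules and their precursors. Compare mutant with wild type within each strain, then continue through day 18 to distinguish delay from arrest and catch later faults.

Comment: Can I count on WSM419 getting rid of the lag in my line?

Reply: No, that result belongs to nsp2-3 and isn't established for other alleles. The comparison is useful either way. Run both, report a changing gap as strain-dependent, and report a matching gap as holding for those two strains.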